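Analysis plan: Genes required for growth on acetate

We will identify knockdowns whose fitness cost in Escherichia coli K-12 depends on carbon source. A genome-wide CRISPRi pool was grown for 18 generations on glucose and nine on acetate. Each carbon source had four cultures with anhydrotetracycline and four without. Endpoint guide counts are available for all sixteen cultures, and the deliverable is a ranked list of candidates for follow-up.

**Scaling check.** Count floors, escapers and knockdown lag can make depletion disproportionate to generations, so per-generation scores could yield spurious acetate hits. We will retain linear scaling only if glucose versus acetate log2 fold changes follow a line of slope two.

**Correction.** Otherwise, adequately covered guides will be expressed as doublings, n = m + log2((x + 0.5)/b). Here m denotes culture generations, x induced counts per million, and b the matching uninduced mean. All eight induced samples will be normalized jointly by cyclic LOESS in limma, yielding n*. Their counts will be regenerated as b × 2^(n* − m), scaled to their original totals and rounded. Uninduced counts will remain as sequenced.

**Inference.** DESeq2 will fit ~ condition * exposure. Exposure will be an induction indicator if the replotted slope approaches one, or induced generations if it is two. Interactions will be tested with lfcThreshold=1, interpreted in that coding's units, at adjusted P below 0.05.

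**Validation.** Evidence for the correction is limited, and it may remove true global differences. We will check that interactions center on zero at all depletion levels and retest leading strains in monoculture.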